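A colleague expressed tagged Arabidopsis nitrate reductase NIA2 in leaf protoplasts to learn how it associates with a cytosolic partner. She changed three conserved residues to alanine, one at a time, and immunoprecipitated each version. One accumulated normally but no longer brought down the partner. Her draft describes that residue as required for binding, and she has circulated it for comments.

Cells can phosphorylate a mutant differently from wild type, so lost binding may mean that a distant inhibitory site has become more heavily modified. NIA2 has such a site at S534. Before writing "required", she should precipitate wild type, S534A, and each mutant with and without S534A, then divide partner and phospho-S534 signals by precipitated NIA2. Singles are compared with wild type, and doubles with S534A. If phosphorylation climbs and S534A restores binding, the effect is probably regulatory. If binding stays lost, a contact is plausible, provided she excludes misfolding.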